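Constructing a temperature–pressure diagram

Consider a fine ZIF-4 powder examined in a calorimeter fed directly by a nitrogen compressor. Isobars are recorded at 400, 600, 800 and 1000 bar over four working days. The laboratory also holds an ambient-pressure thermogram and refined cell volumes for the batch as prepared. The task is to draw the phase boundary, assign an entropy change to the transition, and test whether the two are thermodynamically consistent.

These records cannot yet be combined, because they probably describe two materials. Nitrogen penetrates ZIF-4 and alters it within hours, far below published collapse pressures. Expect the transition to remain tens of kelvin higher after venting and most of the signal to be lost. Retained gas is the probable cause of the shift, while some of the loss comes from conversion to a dense, inactive polymorph.

Begin with the powder taken out of the cell. Locate its ambient-pressure transition with a wide scan, then collect quantitative diffraction on either side of it. With each w expressed as a fraction of total mass, the active fraction is f = 1 − w(dense) − w(untransformed). Quote both ΔS(total) and ΔS(active) = ΔS(total)/f, treating the second as a lower bound if any inactive material escapes quantification.

Plot the new ambient point, but fit only the four pressurized points, since venting probably releases some gas. Compare that slope with Δv/ΔS(active), where Δv is the specific volume change. For other gases or frameworks, establish the size of the effect through timed exposures.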